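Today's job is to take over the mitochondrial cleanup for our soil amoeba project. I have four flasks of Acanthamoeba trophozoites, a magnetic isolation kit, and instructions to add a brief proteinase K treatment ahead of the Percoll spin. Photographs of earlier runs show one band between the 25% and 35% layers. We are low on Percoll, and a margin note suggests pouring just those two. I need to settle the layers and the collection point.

Those photographs show undigested material, so I can't take my collection point from them. The enzyme removes little mass, but it probably also cuts loose foreign membranes that keep mitochondria afloat. Treated mitochondria can pass right through 35% Percoll. With only two layers, they would head for the bottom while I sampled the interface. Shedding beads won't raise them, as beads don't determine the interface.

So I need a 50% layer. I'll mix stock Percoll equally with double-strength buffer, giving 0.28 M sucrose, and make the lighter steps with isotonic buffer. Each tube gets 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.

One tube takes untreated material. The other takes the 10-minute room-temperature digest, chilled, stopped with 0.5 mM PMSF and washed. After an hour at about 42,000 g and 4 °C in swinging buckets, I'll look for the treated band at 35%/50%.

Our isolate may behave differently, so I'll save both interfaces for marker blots. Depth alone proves neither damage nor purity, and I'll check those by electron microscopy.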